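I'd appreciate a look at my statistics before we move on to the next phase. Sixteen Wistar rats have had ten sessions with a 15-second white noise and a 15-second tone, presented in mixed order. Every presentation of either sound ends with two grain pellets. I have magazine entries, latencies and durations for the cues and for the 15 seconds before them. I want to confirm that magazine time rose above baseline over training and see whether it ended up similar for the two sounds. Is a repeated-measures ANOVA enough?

Yes, that will do. Magazine time needs more caution when you are scoring discrimination between a rewarded and an unrewarded cue. Some rats express that distinction in visits or speed of arrival, which is the reason for combining the three measures within each animal. Your sounds both earn the same two pellets every time, so there is no such distinction to recover. You are asking about response levels, which are best read in their original units.

1. Convert magazine time to a percentage of each 15-second cue and pre-cue period, excluding everything after pellet delivery. Keep periods without activity as zeros.
2. Subtract the pre-cue value from the cue value, and average by rat, sound and session.
3. Run the ANOVA with sound and session as within-subject factors, applying a sphericity correction where necessary.
4. Plot the curves, and check that the elevation grows and finishes above zero.
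5. Give the final noise-minus-tone difference with its confidence interval. A nonsignificant test alone won't establish similarity, so see whether the interval excludes differences large enough to matter for your next phase.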